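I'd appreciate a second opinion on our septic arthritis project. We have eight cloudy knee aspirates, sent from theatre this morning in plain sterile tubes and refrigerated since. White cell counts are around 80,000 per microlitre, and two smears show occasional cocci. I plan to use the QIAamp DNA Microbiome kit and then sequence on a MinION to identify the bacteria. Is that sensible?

The value of removing host DNA depends on its share of the bases, h, because the best possible gain is 1/(1−h). In a flagged blood culture bottle, microbial growth has brought h down to about a third, and the small gain does not justify risking an impure library. Your fluid came in plain tubes and has stayed cold. With so many white cells, its DNA could easily be 99% human, making the possible gain around a hundredfold. Go ahead with your kit.

Reserve fluid for routine culture, then process the rest today, since freezing can rupture bacteria and expose their DNA to the nuclease. Follow the standard host lysis, digestion and extraction steps, carrying a blank throughout. Quantify by fluorometry, check purity where concentration permits, and choose a PCR-based library if yields are low. After sequencing, discard residual human reads and interpret each organism against the blank and the culture result. Finding no bacterial reads will not rule out an infected joint.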